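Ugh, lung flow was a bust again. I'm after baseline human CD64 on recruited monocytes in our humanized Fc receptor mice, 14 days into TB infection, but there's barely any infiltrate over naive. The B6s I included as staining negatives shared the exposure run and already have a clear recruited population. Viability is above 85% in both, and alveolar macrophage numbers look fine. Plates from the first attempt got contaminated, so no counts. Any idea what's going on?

Most likely the infection is running behind in your humanized mice, and day 14 is too early. FcγR-humanized mice can carry fewer lung bacteria than B6 at two weeks and catch up by about four, though the cause is unclear and you'll need counts to confirm it in your line. Recruitment climbs steeply around day 14, so a lag of a few days can look like no response. The B6s argue against a failed exposure, and your viability and alveolar macrophage yields make a bad digest unlikely.

I'd take three or four mice at each of days 21 and 28, with naive and B6 controls, or just day 28 if mice are tight. Plate one lobe from each on selective 7H11 and freeze spare homogenate as insurance. If you have any frozen from these runs, replate it now. Lower day 14 CFU than B6 would point to slower bacterial growth, while similar CFU would suggest delayed recruitment or a detection problem. Matching counts at day 28 won't rule out an earlier lag.

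Meanwhile, check your gating in the existing files. If it relies on mouse CD64, the population will vanish in mice lacking mouse FcγRs. Gate live CD45-positive cells, exclude Ly6G and Siglec-F, and compare absolute counts of CD11b-positive, Ly6C-high cells. If the population reappears, you've solved it without more mice. For the next stain, remember that mouse Fc block won't cover human receptors, and check that your human block doesn't reduce the CD64 signal.

If you need day 14 specifically, pool lungs and use intravenous CD45 labeling to separate the few recruited cells from blood monocytes. Later values won't substitute directly, because interferon gamma raises CD64.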